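Having some food is no guarantee of having enough to build with. I have been reading about isolated mouse muscle, which answers stretch with growth signals in a buffer of glucose and amino acids, yet makes no detectable extra protein. Complete medium allows both responses, possibly through additional nutrients. An undersupplied tissue can apparently pass for an unresponsive one.

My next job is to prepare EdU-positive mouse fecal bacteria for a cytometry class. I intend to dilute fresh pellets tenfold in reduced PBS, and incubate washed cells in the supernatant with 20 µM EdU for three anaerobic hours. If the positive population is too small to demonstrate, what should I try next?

I too would be demanding synthesis on sparse provisions, which can hold output down whatever the cells' ability. My supernatant matches the muscle buffer, and DNA matches protein. I would see an empty gate and might discard perfectly good staining reagents.

The medium should change first, because diluted supernatant alone gives essentially no labeling in three hours, probably by failing to sustain replication. I needn't replace it entirely, as with the muscle: a 1:1 mixture with reduced BHI labels about as well as pure broth. I will start there, with pure-broth and no-EdU controls, and tell the class that the positives show replication potential, rather than what was happening in the gut.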